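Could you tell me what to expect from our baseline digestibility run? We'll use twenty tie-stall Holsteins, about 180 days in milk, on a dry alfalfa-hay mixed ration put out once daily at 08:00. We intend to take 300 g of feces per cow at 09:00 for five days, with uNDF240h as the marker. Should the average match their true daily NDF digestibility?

All hundred samples will come from the same point in the cows' routine. Averaging removes random scatter, but if the thing measured swings daily, it preserves whatever offset belongs to that hour.

One hour after feeding, fecal marker is usually below its daily mean, probably because meals and rumination move gut contents irregularly. The calculation reads less marker as less digestion. Expect a precise-looking baseline that is perhaps one to three points too low, making the ration seem worse than it is.

On your kind of ration and schedule, uNDF240h and the resulting fiber digestibility tend to dip during hours 0–4 and crest around hour 12. Collect at 16:00 instead, eight hours after delivery, for three days. Alternatively, average a 20:00 sample with one at the following 08:00 feeding. Both schedules should land nearer the daily value.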